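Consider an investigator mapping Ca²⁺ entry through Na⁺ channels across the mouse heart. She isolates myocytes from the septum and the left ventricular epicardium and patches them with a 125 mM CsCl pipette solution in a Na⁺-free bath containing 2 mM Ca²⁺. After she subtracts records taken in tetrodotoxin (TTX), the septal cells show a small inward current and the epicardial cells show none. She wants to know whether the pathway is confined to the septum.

The pipette contains about sixty times more Cs⁺ than the bath contains Ca²⁺. Because Cs⁺ slightly permeates Na⁺ channels, its efflux can exceed Ca²⁺ influx. TTX blocks both, so subtraction returns their sum, and a real Ca²⁺ current can look absent. Internal K⁺ has the same drawback.

Both regions must be recorded again with impermeant N-methyl-D-glucamine (NMDG⁺) inside. Use 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, titrated to pH 7.3 with HCl. Keep Cs⁺, K⁺ and Na⁺ out of both pipette and bath.

Hold at −100 mV and step from −90 to −25 mV in 5 mV increments. Repeat in at least 10 µM TTX, subtract these records from the controls, and divide by capacitance. Inspect each cell before comparing whole current–voltage curves. An outward difference current calls for longer dialysis and a check for drift.

Unmasking has been shown only in small samples of mouse septal and apical cells, so the new recordings must decide what the epicardium carries.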